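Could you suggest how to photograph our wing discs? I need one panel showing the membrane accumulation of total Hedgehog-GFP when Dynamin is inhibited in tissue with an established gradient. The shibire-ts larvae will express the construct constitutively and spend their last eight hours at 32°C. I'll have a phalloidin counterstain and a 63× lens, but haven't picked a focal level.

Choosing a plane calls for knowing what the tissue held before treatment, since a standing supply and a fresh one can end up in different places. Hedgehog switched on along with the block forms apically biased puncta, probably because there is no older pool or less protein overall. Basal imaging misleads when that new protein is the target.

Your target is the total pool after constitutive expression, and those are just the conditions in which an eight-hour block produces basal membrane accumulation. Image basally in the customary way. Find the basal surface with phalloidin, focus on the labelled membranes, and frame the source with its neighbouring receiving cells.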